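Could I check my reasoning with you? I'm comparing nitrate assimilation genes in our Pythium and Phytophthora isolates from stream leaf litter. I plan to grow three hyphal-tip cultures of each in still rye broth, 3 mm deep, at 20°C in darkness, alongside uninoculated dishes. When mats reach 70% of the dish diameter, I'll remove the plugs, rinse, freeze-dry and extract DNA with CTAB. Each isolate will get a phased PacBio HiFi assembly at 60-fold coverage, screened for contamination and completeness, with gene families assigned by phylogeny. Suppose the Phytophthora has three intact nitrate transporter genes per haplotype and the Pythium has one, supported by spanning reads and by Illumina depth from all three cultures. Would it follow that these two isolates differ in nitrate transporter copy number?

We can start by asking how much evidence separates three copies from one. Sixty-fold HiFi coverage gives roughly thirty reads per haplotype in a diploid. A transporter gene is roughly 2 kb long and a read roughly 15 kb, so individual reads can anchor a copy in its flanking sequence or cross a compact tandem array. At that depth, missing a gene through chance sampling is very unlikely.

Could the assembly miscount? Uncollapsed alleles could inflate the Phytophthora number, while collapsed repeats could shrink the Pythium number. However, three copies squeezed into one would show roughly triple the usual Illumina depth, and alleles mistaken for separate genes would show about half. Ordinary depth variation of perhaps twenty or thirty percent is too small to hide a threefold difference, particularly with spanning reads agreeing. Counting per haplotype also keeps a difference in overall ploidy from posing as gene duplication.

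Next we can weigh foreign DNA against the mat's own. Rye has nitrate transporters, as do some bacteria from leaf litter, but residual broth DNA should be scarce and fragmented beside that of a rinsed mat. A contaminant would also have to pass screening, fall among oomycete genes in the phylogeny and join oomycete sequence on long reads. That combination is implausible. The phylogeny likewise guards against counting related transporters from another family.

The cultures might run short of oxygen or nitrogen, and the faster grower will reach 70% of the dish days earlier. Those differences could substantially alter expression, but we are counting genes in DNA. A new copy number variant would hardly take over three separate hyphal-tip cultures during such brief growth.

Yes, with those results it would follow that these two isolates differ in intact nitrate transporter copy number per haplotype. I am quite confident that the risk of an artefact is small, and your conclusion is appropriately limited to the isolates and their gene counts. Go ahead as planned.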